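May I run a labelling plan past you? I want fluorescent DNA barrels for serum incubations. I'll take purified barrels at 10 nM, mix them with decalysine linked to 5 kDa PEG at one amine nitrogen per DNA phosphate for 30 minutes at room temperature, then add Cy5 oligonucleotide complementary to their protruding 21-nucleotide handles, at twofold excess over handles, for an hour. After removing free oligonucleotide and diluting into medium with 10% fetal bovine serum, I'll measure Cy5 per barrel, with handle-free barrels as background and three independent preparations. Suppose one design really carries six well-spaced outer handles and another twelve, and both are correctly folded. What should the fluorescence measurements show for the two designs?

Let's start with what we detect, which is any Cy5 that stays with the barrels after cleanup. For that to count handles, the oligonucleotide must reach them, stay mainly through base pairing, and glow about equally on both designs.

We coat first, so could the polymer block access? At one nitrogen per phosphate, decalysine will associate with handles as well as the barrel, but those contacts can rearrange, and PEG forms a hydrated, flexible layer that a short strand can penetrate. We supply 120 or 240 nM oligonucleotide, which would hybridise to bare handles in roughly seconds to a minute. The coat would need to slow that by around a hundredfold to leave many sites empty after an hour. That seems unlikely for protruding handles, and a similar fractional loss on both designs would preserve their ratio anyway.

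Could the lysines instead hold labelled strands without any pairing? Some sticking is possible, but we have no large excess of positive charge, and PEG screens the surface. If hybridisation failed and sticking supplied the signal, handle-free barrels would be about as bright as the others. We should give those controls the same coat and each of the two oligonucleotide concentrations, so that the subtraction matches.

Could the signal then be lost? Well-spaced dyes should quench each other very little. Serum proteins and the coat may alter Cy5 brightness, but similarly for both designs, and nuclease loss should be small if we read soon after dilution. During long incubations, released dye will still fluoresce, so total fluorescence alone would not show that barrels remain intact.

We should see both designs clearly above the handle-free background, with the twelve-handle barrels giving about twice the background-subtracted Cy5 per barrel. Occupancies should approach six and twelve dyes, probably falling a little short, and the labelling order can stay as planned.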